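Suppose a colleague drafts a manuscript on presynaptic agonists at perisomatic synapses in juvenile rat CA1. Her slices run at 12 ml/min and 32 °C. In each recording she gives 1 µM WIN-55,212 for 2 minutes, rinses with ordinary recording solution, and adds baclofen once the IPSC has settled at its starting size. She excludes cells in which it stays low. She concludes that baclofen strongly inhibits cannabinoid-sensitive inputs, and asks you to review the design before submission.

The design supports her conclusion. A reviewer's reflex would be to demand WIN last, or an antagonist chase, on the assumption that WIN never leaves a slice. In this tissue, at her flow and temperature, a 2-minute exposure to 1 µM lowers sensitive IPSCs by about 40%, and roughly 5 minutes of plain washing restores them. She does the essential things by keeping the pulse short, confirming a stable return to baseline and dropping cells that fail to recover. Ask her to show that time course, and recommend keeping the drug order.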